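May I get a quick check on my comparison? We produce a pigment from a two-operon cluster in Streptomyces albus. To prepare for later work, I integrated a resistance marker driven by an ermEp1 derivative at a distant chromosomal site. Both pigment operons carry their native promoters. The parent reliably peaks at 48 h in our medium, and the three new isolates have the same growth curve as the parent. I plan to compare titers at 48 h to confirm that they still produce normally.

Your 48 h comparison is appropriate. A parent's harvest time becomes unreliable when the promoters driving the biosynthetic operons are replaced, because ermEp1 derivatives can make production begin later and continue for days longer. In your strains, that promoter drives only a distant marker. The pigment genes remain under their original control, so that reason for moving the harvest is absent.

Grow the parent and each isolate in at least three independent flasks, using matched inocula and one batch of medium. Leave the selection antibiotic out of all production flasks so that conditions are equal. Randomize their positions in the shaker, harvest at 48 h, and extract them together. Measure pigment against the same calibration curve and record dry biomass.

Decide beforehand how large a loss you would accept. Report each isolate's titer as a ratio to the parent's, with a confidence interval, and keep those whose interval excludes an unacceptable loss. You do not need a four-day time course or promoter reporters to answer this question.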